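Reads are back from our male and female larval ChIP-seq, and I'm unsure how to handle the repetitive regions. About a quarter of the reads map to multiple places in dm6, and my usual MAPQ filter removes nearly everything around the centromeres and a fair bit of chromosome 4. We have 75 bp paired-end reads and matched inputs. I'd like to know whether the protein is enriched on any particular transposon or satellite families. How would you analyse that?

Count reads by family, since most multimappers can still be assigned at that level. Realign to dm6, including unplaced scaffolds, with Bowtie2 (--very-sensitive), keeping one best alignment per pair and skipping MAPQ and blacklist filters. Sum fragments by RepeatMasker repeat name using featureCounts with -M, normalise to total mapped fragments, and calculate ChIP over input per replicate. T3E is a good packaged alternative for transposons.

Satellites are poorly assembled, so count simple ones in raw reads with k-Seek, and map complex ones, such as the 359 bp repeat, to consensus dimers.

Use each sex's own input, because the Y adds many repeats. Trust families enriched across replicates and, if available, absent from IgG controls. Keep your filtered alignments too, as unique flanks can reveal which insertions are bound.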